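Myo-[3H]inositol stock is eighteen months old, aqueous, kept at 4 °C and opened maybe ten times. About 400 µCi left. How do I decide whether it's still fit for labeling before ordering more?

Run a small labeling test, since it may well still be usable. Decay has cost only about 8%, so the real concerns are radiolysis and microbial growth, especially if it contains no ethanol. Discard it if it's cloudy.

First, count equal aliquots directly and after drying and redissolving in the same volume, using a hood approved for tritium. The loss is volatile label, mostly tritiated water. Then put about 0.1 µCi over your usual Dowex formate column. Inositol washes through with water, so counts in the inositol phosphate fraction reveal charged breakdown products that would raise your blank.

Next, label a few wells of a familiar line overnight at your usual concentration, typically 1 to 2 µCi/ml in inositol-free medium. Measure lipid incorporation, basal and a reference agonist response with 10 mM LiCl, and compare with your records from when the stock was new.

As a working rule, I'd keep it if volatile counts are below about 10%, incorporation is within about 20% of earlier runs and fold stimulation is normal. If only the blank is high, pass the stock through a little anion exchange resin and retest. Reorder if incorporation is poor or cultures become contaminated. If it passes, divide it into sterile aliquots and store as the supplier specifies, since freezing can accelerate decomposition of tritiated compounds.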